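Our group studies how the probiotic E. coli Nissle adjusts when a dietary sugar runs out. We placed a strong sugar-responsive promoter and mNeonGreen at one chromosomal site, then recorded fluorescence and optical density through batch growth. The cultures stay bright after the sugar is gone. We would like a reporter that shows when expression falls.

Add the ASV degradation tag first, even though it is the slowest of the common ssrA variants. The reason follows from how fluorescence accumulates.

Let protein be made at rate s, mature at rate m, be degraded at rate k and be diluted at rate μ. The fraction that survives to mature is m/(m + k + μ), and mature protein persists for an average of 1/(k + μ). Steady fluorescence is therefore proportional to

F = sm/[(m + k + μ)(k + μ)].

Without a tag, little protein disappears once growth stops, so old signal hides a shutoff. Raising k speeds the response but reduces both survival and persistence. Plasmids supply enough protein to absorb this cost. One chromosomal copy may not, which probably explains why AAV, the apparent compromise, can leave a strong promoter dark. With the unusually tag-sensitive mNeonGreen, ASV already gives a half-life near an hour and keeps a little over half the brightness.

1. Build ASV-tagged and untagged reporters at the same locus. Try AAV or LVA only alongside them.
2. Compare both with nonfluorescent cells. If only the tagged strain is dark, suspect excessive degradation and raise expression or weaken the tag.
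3. Confirm drug sensitivity, stop translation with chloramphenicol and spectinomycin, and read every ten minutes for three hours.
4. Subtract background, normalize to optical density, and divide tagged by untagged signal. This ratio falls approximately as exp(−kt), so its halving time estimates the half-life.
5. Repeat in every growth phase you need, then confirm that fluorescence follows a known shutoff.

These checks matter because the supporting evidence is narrow and findings elsewhere are mixed. Another strain or expression level may favor another tag, and behavior during prolonged starvation is uncertain. The host must also have working ClpXP, the protease that ASV and AAV require.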